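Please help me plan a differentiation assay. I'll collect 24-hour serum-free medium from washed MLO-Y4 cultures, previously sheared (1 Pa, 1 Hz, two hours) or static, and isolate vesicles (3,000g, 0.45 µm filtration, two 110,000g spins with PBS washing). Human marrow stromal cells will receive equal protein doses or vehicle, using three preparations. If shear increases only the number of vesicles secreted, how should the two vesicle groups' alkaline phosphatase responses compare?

Let's start with what reaches the stromal cells. If shear changes only vesicle number, each vesicle carries the same protein and the same signal in both groups. Suppose we recover three times as much from sheared cultures. To match protein, we use a third as much of that preparation, so both wells receive about the same number of equivalent vesicles. Our dosing has divided out the increase.

Could damaged cells upset that? Shear might release membrane fragments, and small ones would pass a 0.45 µm filter and pellet at 110,000g. To shift the response appreciably, they would need to be quite active or make up a substantially larger share of the sheared pellet. But 1 Pa for two hours is a mild, physiological load for osteocytes, and we collect afterwards from washed cultures, then remove dead cells and large debris. Both groups also share the same serum starvation. Unless we see detachment or extra lactate dehydrogenase release after shear, debris is unlikely to drive a difference.

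We should also consider protein that isn't vesicular, such as residual serum. A fixed background would take up more of the smaller static pellet, so equal protein would deliver fewer static vesicles. That background would have to be a sizeable fraction of the pellet, and washing the cells, collecting without serum and repelleting through PBS all work against it. Similar particle counts per microgram would confirm that the doses match.

So we expect about the same alkaline phosphatase response in the two vesicle groups. Both will exceed vehicle if the vesicles are osteogenic at that dose, though the hypothesis doesn't require that. The shear effect should appear in the yield per producing cell, so we should record that. To see its functional consequence, we can add groups dosed by equal numbers of producing cells, at a dose below saturation.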